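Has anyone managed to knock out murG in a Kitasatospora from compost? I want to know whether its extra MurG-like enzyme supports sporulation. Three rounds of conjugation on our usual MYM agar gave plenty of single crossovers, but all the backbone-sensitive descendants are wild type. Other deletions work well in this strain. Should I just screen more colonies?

Change the recovery medium first. A wall mutant can fail to establish on agar where it later grows normally, even with a backup enzyme. Select on L-phase medium (LPMA), which contains 20% sucrose, and stay on it throughout restreaking and screening, since the gene is lost at the second crossover. Once sensitive PCR shows no intact murG, move promptly to MYM and score sporulation. This approach rests on murG in Kitasatospora viridifaciens alone, so select on MYM in parallel to see whether the medium matters for your isolate.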